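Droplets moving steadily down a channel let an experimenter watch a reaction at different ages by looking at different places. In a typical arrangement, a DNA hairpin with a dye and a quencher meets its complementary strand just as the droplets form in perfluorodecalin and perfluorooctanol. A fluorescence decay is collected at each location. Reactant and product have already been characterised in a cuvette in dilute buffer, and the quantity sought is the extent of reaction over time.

Ordinarily one keeps the dilute buffer and reuses the cuvette decays as references. This assumes that each species emits identically in both formats, which can be false at low salt.

To see where the assumption enters, write each species' decay as Σ a_i exp(−t/τ_i), with amplitudes summing to one. A droplet at distance x and speed v has age x/v. If its product fraction is α, its signal is (1−α)F_start + αF_product, convolved with the instrument response.

With the references fixed, only α can alter the curve's shape. Any change caused by the droplet must therefore become false conversion or misfit. Low salt produces such a change in this carrier, apparently through the interface, even for a hairpin whose cuvette decay ignores salt. One might expect added salt to worsen matters by screening repulsion from the interface, but it actually removes the distortion.

The model thus requires these preparations. Supply 150 mM NaCl through every aqueous inlet. Verify that both references match between formats and that equilibrated samples stay unchanged along the channel. The concentration has a narrow evidential basis, so titrate higher if necessary, then try better surfactant passivation. Only afterwards fit α.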